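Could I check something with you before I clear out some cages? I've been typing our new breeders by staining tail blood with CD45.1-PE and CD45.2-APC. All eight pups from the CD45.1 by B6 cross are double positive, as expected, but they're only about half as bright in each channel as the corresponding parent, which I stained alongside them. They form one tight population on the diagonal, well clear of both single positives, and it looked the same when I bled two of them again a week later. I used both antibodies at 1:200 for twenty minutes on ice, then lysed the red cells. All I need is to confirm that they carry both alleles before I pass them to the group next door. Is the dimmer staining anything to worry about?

No, that's exactly how CD45.1/CD45.2 heterozygotes should look. The two alleles are codominant, so each cell carries about the usual total amount of CD45, split between the two forms. Each antibody therefore has half as much to bind as it does on the homozygous parent, and gives about half the signal.

A single tight double-positive population, clear of both parental controls stained alongside it and reproduced on a second bleed, is all the confirmation you need. There's no reason to change the staining or add a PCR, so go ahead and pass them on.

I'd label the cage cards CD45.1/CD45.2 and send along a plot showing a pup and both parents, so the group next door knows what brightness to expect when setting gates.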